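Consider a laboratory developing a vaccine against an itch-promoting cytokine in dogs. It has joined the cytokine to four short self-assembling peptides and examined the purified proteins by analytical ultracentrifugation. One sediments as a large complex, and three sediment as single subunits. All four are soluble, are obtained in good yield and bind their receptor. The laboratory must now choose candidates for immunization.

The usual choice is to advance only the large complex, but this treats assembly in buffer as a requirement for immunogenicity. An apparently monomeric fusion can still induce a much stronger response than unfused antigen. The evidence is narrow, and the mechanism remains unknown. Record sedimentation behavior without setting a minimum size, and reject constructs only for impurity, precipitation, low yield or lost native binding. Here, test all four alongside the same cytokine domain without a peptide, matching dose and adjuvant. Choose by neutralization and antibody titers.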